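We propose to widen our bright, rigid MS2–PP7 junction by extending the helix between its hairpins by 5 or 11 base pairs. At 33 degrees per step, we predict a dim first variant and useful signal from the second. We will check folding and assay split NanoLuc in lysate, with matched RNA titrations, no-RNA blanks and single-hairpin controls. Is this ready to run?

Excess RNA could separate the reporter halves, but the matched titrations cover that.

The prediction rests on converting an insert's length into an angle. Partners fixed to a helix rotate with each added pair, and the calculation fails if the units counted are not helical steps. When a self-pairing spacer is counted in nucleotides, both strands enter the total and the estimate doubles. That is probably why about 8 added nucleotides can act as a half turn, abolishing light despite flexible linkers, while about 18 act as a full turn and recover some.

Here, however, the lengths are already in base pairs, the unit to which 33 degrees applies. Five give about 165 degrees. Eleven give about 363, with roughly 3 nm of extension that should cost some brightness. The proposed ranking follows, and nothing needs halving. Run it as written.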